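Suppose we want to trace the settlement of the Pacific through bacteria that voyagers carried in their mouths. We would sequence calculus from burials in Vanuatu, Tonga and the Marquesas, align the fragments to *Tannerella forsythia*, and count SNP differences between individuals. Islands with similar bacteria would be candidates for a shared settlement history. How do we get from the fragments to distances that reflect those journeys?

Calculus preserves a whole community, yet this aligner is offered only one genome. It accepts any fragment that is similar enough, including those from *Candidatus* Tannerella abscondita, a separate species found across continents. Age damages both species, so damage cannot distinguish them.

Let f be the fraction of mapped reads from a relative, and let a and b be the mismatch rates of true *T. forsythia* reads and the relative's reads. Ignoring damage and sequencing error, the observed rate is about (1 − f)a + fb. Since b exceeds a, two islands can differ merely because f differs. Each step follows from that.

First, we need to know which species exist. Assemble de novo, cluster with genus-wide references at 95% average nucleotide identity, and build a phylogeny. Accept clusters that match clades independently of completeness and contamination, and doubt any resting on one poor genome.

Second, assembly can miss a species, so we must probe f in every burial, including shallow ones. Map to *T. forsythia* alone, then competitively with *Ca.* T. abscondita and *T. serpentiformis*-group genomes. If f is large, many reads should move and non-damage mismatches should fall.

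Third, where that happens, map against every species cluster, drawing on a collection with oral metagenome-assembled genomes. Flag mixtures and build an alignment for each species. The algebra doesn't guarantee clean separation, and real performance is uncertain, so see whether island groupings survive dropping the mixtures.

Fourth, changing f likely mimics gene gain or loss, since assembled *Ca.* T. abscondita genomes lack prtH and forsylisin. Check absences with short reads, allowing for hits from a second species. Assembly may miss repeats and KLIKK proteases, and AT-rich DNA loss affects mapping too, so inspect GC content.

Where nearly all reads stay and match well, keep the single reference. Infer voyages only from distances within one species.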